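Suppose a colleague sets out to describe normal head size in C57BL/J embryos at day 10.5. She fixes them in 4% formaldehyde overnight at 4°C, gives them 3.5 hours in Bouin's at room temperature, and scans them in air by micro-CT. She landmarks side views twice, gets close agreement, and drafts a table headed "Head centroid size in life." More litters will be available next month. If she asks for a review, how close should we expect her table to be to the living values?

She should relabel the table as fixed size and calibrate it against the next litters. Formaldehyde followed by Bouin's can leave these unossified heads about a quarter smaller in linear size, with altered shape, so she should expect a substantial underestimate. Agreement between landmarking sessions cannot expose a bias that all the heads share. Results differ between labs, which makes her own calibration the most valuable addition.

1. Photograph six to ten fresh embryos from the side, submerged beside a scale.
2. Process them on her existing schedule, photographing them the same way after each fixation step and after scanning.
3. Reposition and rephotograph a few to estimate measurement error.
4. Divide each head's final centroid size by its fresh value to obtain the fraction retained. Separately, align its fresh and final landmarks with size removed to assess shape.
5. If the fraction is consistent, first try dividing the tabulated sizes by its mean. Centroid size is already linear, so she should take no cube root.

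Rescaling will not restore shape. If the distortion approaches any difference she hopes to study, she should try gentler handling and a supported mount, then measure again.

Should the litters fall through, her stage, schedule and side views allow a rough estimate of fresh centroid size as fixed size divided by 0.735. That belongs beside the fixed values with the factor stated, and should not be assumed to hold for three-dimensional landmarks.

For future scans in air, she should fix overnight at 4°C in 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline, then soak for 1 hour at room temperature in iothalamate meglumine. This gives comparable surfaces with less distortion, though it costs a little under a tenth of linear size and needs its own calibration.

Until the fresh comparison is done, the heading should read "Fixed head centroid size."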